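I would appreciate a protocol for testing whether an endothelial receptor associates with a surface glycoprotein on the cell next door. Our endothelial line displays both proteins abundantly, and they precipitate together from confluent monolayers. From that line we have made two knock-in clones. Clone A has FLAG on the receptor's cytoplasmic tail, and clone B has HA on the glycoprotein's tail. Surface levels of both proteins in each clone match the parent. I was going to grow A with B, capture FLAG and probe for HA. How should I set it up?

Your plan is the right one. Two-population experiments can miss a complex when the bait cell lacks the partner, because some baits need a copy beside them before they can capture one from another cell. The remedy then is to supply a distinguishable partner in the bait cells. Clone A still displays its normal amount of untagged glycoprotein, so there is nothing to restore. Proceed as follows.

1. Seed A and B in equal numbers, mixing well so that they do not grow as large separate patches. Leave them in confluent contact for about 48 hours.
2. Seed parental cells with B in the same way. This measures how much HA protein reaches the beads without tagged receptor.
3. Seed A with parental cells. This shows whether the HA antibody recognizes anything else in the receptor precipitate.
4. Grow A and B separately to the same density. Combine their lysates at harvest to measure complexes that form in the tube.
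5. Rinse the monolayers and lyse them directly on the dish, using the cold buffer that preserved the association before, with protease inhibitors. Clear the lysates, match total protein and save some of each as input.
6. Incubate with anti-FLAG beads, then wash and elute every sample identically.
7. Blot inputs and eluates for FLAG and HA. An antibody against total glycoprotein can confirm that the known association survived, but only HA identifies material from clone B.
8. Divide eluted HA by recovered FLAG using unsaturated exposures, and repeat with independent cultures.

The co-culture should exceed both the pooled lysates and the A-plus-parental sample, with the no-FLAG sample clean, before you call it positive. That would support a complex spanning neighbouring cells, although another molecule could bridge the two proteins. If it does not, report that you detected no association between cells under these conditions.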